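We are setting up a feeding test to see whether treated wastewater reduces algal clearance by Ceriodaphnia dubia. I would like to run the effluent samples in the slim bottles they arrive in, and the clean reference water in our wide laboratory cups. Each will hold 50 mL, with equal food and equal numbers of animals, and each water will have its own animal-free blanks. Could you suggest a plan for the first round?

Pour both waters into the same kind of cup, fill them to one depth and mix them alike. That matters most, because your present layout changes the container along with the water.

Young Daphnia magna and Moina micrura swim and feed more slowly in tall, narrow vessels at equal volume, despite matching oxygen and blanks. This is established with plentiful green algae and intermittent shaking, at depths near 3–6 cm and widths of 7–10 cm. Your species and volume fall outside that range, but a similar response would look like toxicity.

If you want to use bottles later, compare them with cups using reference water alone. Set a tolerable difference in advance, then run six grazed vessels and six blanks of each kind at the same time, with matching animal size, density, food, light and mixing. Treat them as interchangeable only if the confidence interval stays inside your tolerance, and add replicates if it straddles the limit. For the first round, run everything in cups and calculate clearance against each water's own blanks.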